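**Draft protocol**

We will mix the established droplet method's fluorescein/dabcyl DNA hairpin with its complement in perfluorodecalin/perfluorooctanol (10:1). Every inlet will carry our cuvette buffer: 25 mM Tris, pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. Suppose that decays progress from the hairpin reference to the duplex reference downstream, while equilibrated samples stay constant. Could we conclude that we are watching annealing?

**Comments**

A bulk recipe is being reused beside a new interface, which can change a signal without any reaction. For this hairpin and oil, however, that distortion requires low salt. It then shifts droplet decays away from cuvette ones, probably through the interface, and could be mistaken for reaction progress.

Your buffer already contains the 150 mM NaCl at which the formats agree, and no inlet dilutes it. You could therefore read the progression as annealing. Proceed as drafted:

1. Use the cuvette buffer unchanged, with 1 µM hairpin.
2. Divide each distance by the measured droplet speed to obtain reaction time.
3. Fit each decay with the fixed references, convolved with the instrument response, and plot the duplex fraction against time.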